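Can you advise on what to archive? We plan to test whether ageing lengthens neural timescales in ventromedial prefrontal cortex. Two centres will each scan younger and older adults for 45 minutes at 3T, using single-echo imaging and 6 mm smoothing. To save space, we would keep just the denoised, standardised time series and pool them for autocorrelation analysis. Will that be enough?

You will be comparing groups on a derived quantity when their recordings may also differ in quality. If the estimate responds to quality, a technical gap becomes a biological finding. In calcium imaging, for instance, animals with fewer recorded neurons can appear to propagate activity more weakly even when their circuits behave alike.

For you, the quantity to watch is temporal signal-to-noise ratio (tSNR). Near the sinuses, voxels with low tSNR can have longer autocorrelation, probably because their noise is slow. If your older volunteers have poorer signal there, they could seem to have slower cortex. That extension to age is only a suspicion, and even the voxel relationship varies among labs. You need to check both, and standardising discards the information required.

So also archive each voxel's mean before denoising, its temporal standard deviation before rescaling, and the centre it came from. Divide mean by standard deviation to get tSNR, plot decay time against it, and compare it between ages. Keep the centres separate, regress out tSNR within each, and test whether the residual maps and the remaining age difference from one centre replicate at the other.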